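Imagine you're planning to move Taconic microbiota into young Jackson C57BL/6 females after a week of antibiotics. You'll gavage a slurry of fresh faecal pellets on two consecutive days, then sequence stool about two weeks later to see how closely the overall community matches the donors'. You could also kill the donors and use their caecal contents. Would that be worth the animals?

Stay with the pellets. In these mice, faeces and caecal contents both give donor-like stool in about a week, so the caecum buys you no time. Gavage gets you into trouble when you intervene within a few days, with bacterial numbers restored but composition lagging, or when you study the ileum. Those are the occasions for co-housing. Now look at your readout. It's stool, it comes at two weeks, and you're sequencing it, in a direction where gavage works. Spare your donors and run the experiment as designed.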